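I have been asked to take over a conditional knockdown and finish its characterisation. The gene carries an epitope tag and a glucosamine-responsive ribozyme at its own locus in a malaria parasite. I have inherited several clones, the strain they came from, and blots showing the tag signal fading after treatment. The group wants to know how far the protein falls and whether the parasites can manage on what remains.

First I need to decide what counts as normal. Using the untreated clones assumes that the edit left expression alone, and it may not have. From a fourfold baseline, a 75% drop would land exactly at wild type. The tag blots cannot settle this because the parent is untagged. There is little evidence on how often such shifts occur, or in which direction, so I must measure ours.

1. I will set up parent and tagged parasites, each with and without glucosamine, using independent clones and at least three biological replicates. I will match harvests by developmental stage in case editing changed cycle length.

2. I need an assay that works equally in every arm, ideally a native-protein antibody or targeted mass spectrometry. Failing that, I will use efficiency-corrected RT-qPCR within the unaltered coding region and state that RNA is only a proxy.

3. After normalising to a loading control or reference gene, I will calculate B = untreated tagged / untreated parent, r = treated tagged / untreated tagged, and W = B × r, all with uncertainty. Depletion from wild type is 100 × (1 − W) percent.

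4. I will check that glucosamine changes neither expression nor growth in the parent, and that the tag and native-protein assays agree on r.

5. I will follow phenotypes in all four arms for at least three cycles, since they can lag behind expression.

6. If B is near one, I can trust the within-line comparison. If B is high and untreated clones have a defect that treatment eases, I will suspect overexpression. If W is near one, normal growth tells me little, and I will need stronger depletion or conditional deletion. Even low W with normal growth would not prove dispensability.

Until I have the parental measurement, I will report only the reduction relative to untreated tagged parasites and make no claim about how much protein they need.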